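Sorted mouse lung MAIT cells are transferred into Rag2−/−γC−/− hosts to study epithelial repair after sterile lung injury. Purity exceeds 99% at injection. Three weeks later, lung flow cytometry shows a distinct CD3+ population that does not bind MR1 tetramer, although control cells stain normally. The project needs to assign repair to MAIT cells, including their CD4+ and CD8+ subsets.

**Likely cause:** Rare conventional T cells have multiplied in the empty hosts. Sorting alone does not reliably prevent this.

**Fix:** In the next cohort, transfer 10^5 cells intravenously. Inject anti-CD4 and anti-CD8, 0.1 mg each intraperitoneally, on day 2 and on day 5 or 6. Give no more, and delay injury until at least day 14.

**Effect on the wanted subsets:** Do not withhold treatment because MAIT cells share these markers. This short course clears conventional T cells, yet the established graft has nearly the same MAIT frequency and a roughly normal CD4+, CD8+ and double-negative mix. Target expression does not necessarily predict what remains after expansion.

**Confirm:** Support is limited and the mechanism unknown, so pilot treated and untreated recipients. Look for loss of tetramer-negative T cells, count MAIT cells, and compare subsets with the input. Rule out masking by residual antibody if a coreceptor stain disappears. Add antibody-only hosts, because the repair readout needs its own control.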